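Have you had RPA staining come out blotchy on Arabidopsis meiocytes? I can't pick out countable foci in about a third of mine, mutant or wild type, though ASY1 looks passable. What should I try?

I don't do bench work myself, but blotchiness in both genotypes most likely means leftover cytoplasm, which obscures small RPA foci more than bright ASY1 axes. Check whether the bad cells look compact or hazy in DAPI. If so, digest a few minutes longer, use fewer anthers per slide and tap them out thoroughly before adding detergent.

If the blotches also lie between cells, suspect antibody aggregates or drying. Spin both antibodies for ten minutes at top speed, block in 3% BSA, keep slides humid and include a secondary-only control.

If only well-spread leptotene or zygotene nuclei are affected, the foci may just be crowded, so try deconvolved z-stacks or measure intensity along ASY1. Discarding those cells would bias your counts downward.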